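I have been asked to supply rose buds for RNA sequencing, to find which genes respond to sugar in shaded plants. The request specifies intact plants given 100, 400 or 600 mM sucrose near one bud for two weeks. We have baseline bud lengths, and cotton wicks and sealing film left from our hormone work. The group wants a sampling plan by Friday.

I should feed 400 and 600 mM through a cut leaf rachis, keeping wicks for 100 mM. From 300 mM upward, sugar can crystallize along even a protected wick. I could end up sequencing underfed buds and calling their genes unresponsive. Lowering the doses would abandon the question.

At each target node, I will remove all but the two leaflets nearest the stem and immediately immerse the leaf's freshly cut central stalk in a supported 1.5 mL tube of solution. I must keep it submerged and recut 0.5 cm after a week, sooner if weighing against an evaporation blank shows stalled uptake.

The wounds differ, so each route needs osmotically matched mannitol controls, and I cannot fit one dose-response curve across both. Wick-fed benzylaminopurine at 100 µM will test whether these buds can grow.

Before booking sequencing, I will pilot with 3% of the sucrose as ¹³C-sucrose, comparing against water-fed plants. I need to sample buds too, since stem enrichment cannot prove import. Second-week delivery is unverified, so I will include day fourteen.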